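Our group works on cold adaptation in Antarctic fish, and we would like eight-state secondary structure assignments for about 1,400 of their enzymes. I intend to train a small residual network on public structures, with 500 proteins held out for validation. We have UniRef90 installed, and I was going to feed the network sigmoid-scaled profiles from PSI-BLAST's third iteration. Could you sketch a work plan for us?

Each PSI-BLAST iteration gathers relatives of your protein and summarizes them as 20 scores per position, which then guide the following iteration. Your search thus creates three profiles, and you would be keeping just one.

In SecNet, a convolutional eight-state predictor, combining the first two outperforms the third alone by almost two percentage points. Unscaled scores also beat sigmoid-scaled ones there by roughly half a point. Should your network share that behaviour, your fish enzymes would carry avoidable labelling errors. The picture across labs is mixed, so begin with a pilot.

1. Search a subset for three iterations, using `-save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`.
2. Make your leading candidate by joining the raw log-odds blocks from iterations 1 and 2 into 40 columns.
3. Train on that stack, on iteration 1 and on iteration 3, each scaled and unscaled, with several seeds.
4. Bootstrap the paired accuracy differences over your validation proteins, adding proteins if the intervals are too broad.

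Process the enzymes with the recipe that clearly performs best, choosing the least expensive among any that tie.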